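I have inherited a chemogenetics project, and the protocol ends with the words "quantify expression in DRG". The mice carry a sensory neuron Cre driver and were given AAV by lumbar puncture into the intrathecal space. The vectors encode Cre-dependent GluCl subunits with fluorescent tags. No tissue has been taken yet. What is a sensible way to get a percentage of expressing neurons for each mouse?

Use amplified in situ hybridisation against the tag transcripts. These neurons may make too little tagged protein to score, even after immunostaining. That concern is anecdotal, but you can check it by comparing both readouts on consecutive sections.

Keep microscope settings fixed and measure each neuron's signal. Your threshold is the mean plus twice the standard deviation from sections given a negative-control probe. For each mouse, calculate 100 × neurons above threshold ÷ neurons measured. Put virus-injected Cre-negative animals through the same procedure to learn how much expression escapes Cre control.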